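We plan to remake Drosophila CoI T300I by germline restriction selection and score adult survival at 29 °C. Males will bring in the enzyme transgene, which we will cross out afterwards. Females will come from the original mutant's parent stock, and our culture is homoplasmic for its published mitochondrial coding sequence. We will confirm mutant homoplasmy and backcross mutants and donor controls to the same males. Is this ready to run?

Continued cutting by the enzyme would be the usual concern, but you are removing its transgene.

Rebuilding a mutation can also separate it from a harmless neighbour on which its effect depends, since only the target site is deliberately reproduced. T300I is such a case. It kills at 29 °C when CoIII residue 109 is leucine, whereas the proline in most surveyed stocks rescues it.

For that to mislead you, your donor's mtDNA must differ from the original parent's. Yours has the same coding sequence, leucine included, and your females will pass it on. Go ahead as written, and expect homoplasmic adults to die within five days at 29 °C.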